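Dear student,

It is easy to read a big harvest of the fluorescent protein smURFP as a big harvest of working protein. Yet strongly induced bacteria leave most chains without their pigment, probably because its supply falls behind. Weaker induction fills far more of them. Forcing one stage of a process can leave less of the output finished.

That brings me to your question.

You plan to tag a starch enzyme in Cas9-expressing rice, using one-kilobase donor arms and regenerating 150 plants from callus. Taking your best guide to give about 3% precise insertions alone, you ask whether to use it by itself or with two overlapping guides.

You too would be forcing an early stage. Guides are your inducer, and correctly repaired alleles your pigmented chains, although the mechanism need not be shared. I suspect that you could spend months in tissue culture for fewer usable plants.

Use the guide by itself. In Arabidopsis, supplementing an efficient guide can lower precise yield severalfold without improving cutting, while junction-positive plants remain plentiful. Extra cassettes seem to help where single guides target poorly. Labs disagree, and rice may differ, so check your own yield with primers outside both arms, accepting only correct full-length alleles. If it proves poor, try the three guides with the single construct alongside.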